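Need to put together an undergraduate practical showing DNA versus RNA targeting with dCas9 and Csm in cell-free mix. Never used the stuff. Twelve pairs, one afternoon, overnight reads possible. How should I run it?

Buy a ready-made E. coli extract such as myTXTL, have students add premixed plasmids, and read GFP overnight. Both effectors dim GFP, so let guide position reveal the difference: dCas9 represses at the promoter, whereas Csm needs a guide complementary to the transcript.

Give each pair eight reactions: each effector with a promoter guide, an early transcript guide and a nontargeting guide, plus reporter alone and a blank. The dCas9 sites need an NGG PAM, and its transcript-region guide should pair with the coding strand. Expect both dCas9 guides to repress, but only the transcript guide to work with Csm. Have students predict this first.

That fills one 96-well V-bottom plate. Use 10 µL reactions for easier pipetting, and buy enough for about 2 mL, including rehearsal. Start with 1 nM reporter and 1 to 3 nM each of effector and guide plasmids. Csm needs all five subunits plus Cas6, and T7 promoters need a source of T7 polymerase. Keep everything on ice, avoid bubbles, then seal, spin and read every ten minutes for 16 hours at 29°C.

Rehearse a few weeks ahead, since Csm is likeliest to need tuning. If it is weak, lower the reporter or try another early transcript guide. Keep adding all the plasmids together, since giving Csm a head start may erase its repression. Keep the rehearsal curves for any pair whose reactions fail.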